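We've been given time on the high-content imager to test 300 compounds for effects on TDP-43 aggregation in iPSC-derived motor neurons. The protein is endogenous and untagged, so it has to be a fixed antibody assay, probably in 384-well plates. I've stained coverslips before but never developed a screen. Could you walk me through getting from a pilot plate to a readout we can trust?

Establish a reproducible phenotype first, since endogenous TDP-43 rarely aggregates unprompted. Pilot a stressor dose and time course, starting around 0.25 to 0.5 mM arsenite for one to two hours, or MG132 overnight, with 5,000 to 10,000 neurons per well. Fill edge wells with PBS.

Fix by adding PFA to 4% final, and wash gently because neurons peel. Stain for TDP-43, a neuronal marker and nuclei, plus G3BP1 to distinguish stress granules. Validate the antibody by knockdown.

Measure puncta per neuron, nuclear to cytoplasmic ratio and survival, treating wells as replicates. Aim for Z′ near 0.5 between stressed and unstressed controls across two differentiations.

Screen in randomized triplicate at 3 to 10 µM with matched 0.1% DMSO. Discard toxic hits, then confirm with dose responses, insoluble TDP-43 blots and STMN2 splicing.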